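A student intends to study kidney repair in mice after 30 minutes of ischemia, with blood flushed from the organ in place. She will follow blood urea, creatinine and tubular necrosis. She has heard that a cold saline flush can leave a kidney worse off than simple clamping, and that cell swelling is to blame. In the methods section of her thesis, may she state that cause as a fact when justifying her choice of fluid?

With identical surgery, the choice of flush fluid changes how badly a rat kidney is injured. Urea rises considerably after saline at either 4 or 15 °C, less after histidine-tryptophan-ketoglutarate (HTK) solution, and least after HTK at 4 °C. After 30 minutes of ischemia, a cold saline flush also causes worse, longer-lasting injury than clamping alone, so it cannot be presumed protective.

The reason is unsettled, and the student should not state it as a fact. Saline may worsen swelling as sodium pumps fail. Alternatively, HTK may protect against procedural damage that saline merely fails to prevent. The gap from clamping could also owe something to vessel repair, pressure, cooling or blood washout.

The pattern is known in young male F344 rats with the other kidney removed and flushing done in place, and HTK's advantage rests on urea over the first three days. Results also differ between labs. She therefore needs to check it in her own mice, as follows.

1. Compare 4 °C saline, 4 °C HTK and vessel incision and repair without flushing in one experiment, alongside sham and clamp-only groups. The unflushed surgical group matters most, because it separates the operation from the flush.
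2. Give all ischemic groups the same ischemia time and both flushed groups the same pressure.
3. Take the day 1 difference, d, and standard deviation, s, from a pilot. Allow about 16(s/d)² + 1 mice per group, plus losses, for 80% power at a two-sided α of 0.05.
4. Assay urea and creatinine at baseline and on days 1, 3 and 5, and have necrosis scored blind on days 3 and 5.
5. Verify that shams remain normal and see whether clamp-only mice are recovering by day 3, as rats would be.
6. Accept saline only if narrow confidence intervals show it doing as well as HTK and unflushed surgery. Review the operation if all three fare worse than clamping.

She should start with HTK at 4 °C and write: "HTK was chosen because it causes less injury than saline in rats, although findings vary between laboratories and the mechanism is uncertain."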